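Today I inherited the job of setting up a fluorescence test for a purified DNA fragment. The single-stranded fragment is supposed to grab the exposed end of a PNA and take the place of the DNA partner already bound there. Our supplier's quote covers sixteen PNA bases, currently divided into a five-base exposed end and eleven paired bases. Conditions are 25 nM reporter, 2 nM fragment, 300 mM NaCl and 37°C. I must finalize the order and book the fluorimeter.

First, I should lengthen the exposed end to ten bases, because that toehold largely sets the speed. My DNA habit says five or six is enough, but displacement from PNA shows no plateau there, and each omitted base can cost nearly a factor of two. Duplex length matters far less. Still, six remaining pairs may not hold at 37°C, so I'll request a longer PNA and check that its duplex is stable.

Next comes the booking. Assuming the familiar 10⁶ M⁻¹s⁻¹ would promise 90% signal in a minute and a half. Even my improved probe will only approach a tenth of that rate. Using t90 ≈ 2.3/(kR) with R = 25 nM, I get 15 minutes for 10⁵ M⁻¹s⁻¹ and 51 minutes for 3 × 10⁴ M⁻¹s⁻¹. I'll reserve two hours per run and sample every 30 seconds.

These are rough figures from one sequence family. I'll fit my own exponential to obtain k_obs, divide by R, and check that 50 nM reporter doubles k_obs. Because a creeping trace can look flat, I'll also anneal a matching sample to establish its endpoint.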